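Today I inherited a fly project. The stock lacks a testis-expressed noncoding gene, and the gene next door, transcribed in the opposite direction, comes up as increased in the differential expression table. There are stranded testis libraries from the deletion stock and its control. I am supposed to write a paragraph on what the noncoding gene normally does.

Writing "repressor" straight away could mistake a mutant-only RNA for normal regulation. The deletion may have spared an unannotated promoter while removing its terminator, letting transcription continue into even a divergent neighbor. The table would credit those reads to that gene. I will first plot unique reads on each strand through both flanking genes, in control and mutant, magnifying weak signal. Does anything that normally ends inside the deleted stretch now reach the neighbor? If so, I will describe an effect of this allele and leave the normal role open.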